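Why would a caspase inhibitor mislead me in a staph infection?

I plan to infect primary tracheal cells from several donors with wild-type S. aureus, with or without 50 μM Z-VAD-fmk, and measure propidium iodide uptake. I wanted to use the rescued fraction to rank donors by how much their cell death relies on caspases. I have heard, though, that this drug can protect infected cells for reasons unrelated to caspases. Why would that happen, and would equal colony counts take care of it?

Best answer: The bacterium makes an enzyme that the drug can inhibit. Staphopain A is a secreted protease that accelerates the death of infected epithelial cells, including primary tracheal cells. Z-VAD-fmk inhibits the purified enzyme increasingly with dose, although less strongly than E-64 does.

At 80 μM, the drug also partly protects HeLa cells from a strain that heavily overproduces the protease. Direct inhibition probably accounts for some of that, but it has not been demonstrated inside cells, and the drug could be acting on downstream host proteases. For wild-type infections like yours, a bacterial target is a possibility to allow for.

Equal colony counts won't exclude it. In HeLa cells, a strain can lose most of its early killing along with staphopain A while invading and persisting in normal numbers.

Start by calling your rescued fraction "Z-VAD-fmk-sensitive death". Then check your dose:

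1. Prepare 0.1 M sodium phosphate, pH 7.4, with 1.25 mM EDTA and 2 mM fresh DTT.
2. In 200 μl, combine 200 ng purified staphopain A and 200 μM Z-Leu-Leu-Glu-AMC with vehicle, E-64 or 50 μM Z-VAD-fmk.
3. After 22 hours at 37°C, read fluorescence at 345 nm excitation and 445 nm emission, and subtract a no-enzyme blank.
4. Proceed only if you see activity that E-64 blocks.

If your dose lowers that activity, report rescue as ambiguous between host and bacterial targets. Otherwise staphopain A is an unlikely target, although other host proteases still need controls.

The experiment that matters most for your ranking leaves the drug out. Try making caspase-deficient cells from each donor, infect them beside that donor's control cells, and see whether they die less. Staining for cleaved caspases cannot substitute, since active enzymes may be dispensable.

Rank your donors by Z-VAD-fmk sensitivity, and attribute caspase dependence only to those with independent evidence of a requirement.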